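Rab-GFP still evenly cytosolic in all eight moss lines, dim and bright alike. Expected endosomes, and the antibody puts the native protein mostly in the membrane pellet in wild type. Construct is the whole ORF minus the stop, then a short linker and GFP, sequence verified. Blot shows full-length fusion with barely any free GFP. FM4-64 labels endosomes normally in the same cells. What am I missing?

Your GFP is on the wrong end. Rabs attach to membranes through geranylgeranyl groups added to cysteines at the very C terminus, and fusing GFP after them typically prevents proper prenylation and targeting. That gives an intact but soluble protein at every expression level, just as you see.

Rebuild it as GFP-Rab, with a flexible linker of 5 to 10 residues and the native C terminus and stop codon restored. Check that no vector-encoded residues follow the Rab. Use the native promoter or a modest one, since excess Rab can saturate the prenylation machinery and distort endosomes.

Before making stable lines, express the old and new constructs transiently in protoplasts. The new one should give moving puncta over some cytosolic background, which is normal because Rabs cycle on and off membranes. Check FM4-64 overlap over a time course, as later endosomes take longer to label. For biochemical confirmation, fractionate an existing line and probe with your Rab antibody. The fusion should be soluble while the native protein pellets in the same sample.

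If GFP-Rab still looks diffuse, try the dimmest lines or an N-terminal knock-in at the native locus, with immunofluorescence as a fallback if your antibody suits it. Keep one old line as a cytosolic control.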